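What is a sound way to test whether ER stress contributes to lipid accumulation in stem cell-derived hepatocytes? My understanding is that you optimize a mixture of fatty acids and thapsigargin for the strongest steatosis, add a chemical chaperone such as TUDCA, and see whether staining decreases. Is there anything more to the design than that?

The most important change is to test the chaperone at low palmitate. Optimizing for maximum fat can remove the very response you want to measure. In human iPSC-derived hepatocytes, TUDCA decreases lipid at 0–50 µM palmitate, but the benefit dwindles at 100 µM and is gone at 200 µM, even though the cells survive. Why it goes has yet to be worked out.

Set the experiment up as follows.

1. Prepare cocktails with 0 and 50 µM palmitate, each containing 25 µM oleate and 1 µM thapsigargin. Don't omit oleate, as thapsigargin by itself yields little fat. The signal will be two to three times smaller than with the strongest mixture.
2. Treat the cells with 500 µM TUDCA or vehicle, and then add the cocktails.
3. At each load, include the same fatty acids without thapsigargin. The gap between these wells and the cocktail wells is the stressor's contribution.
4. Include carrier alone and thapsigargin alone, and use the same amount of albumin everywhere.
5. After 18 hours, quantify lipid per cell and count nuclei.

Those thresholds come from TUDCA in a single line at these doses and this timing. With different cells, chaperones or albumin ratios, run your customary load alongside the two low ones, with the same controls. Stay with it if it shows convincing rescue. If only the low loads respond, you have detected masking, although not its mechanism, and should continue at those loads. If none responds, withhold judgment until you have checked that thapsigargin increases lipid and that TUDCA decreases a stress marker, such as CHOP mRNA at 4 hours.

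Finally, a drug can reduce fat by more than one route. Follow a positive result with an unrelated chaperone or a pathway knockdown, and conclude that ER stress contributes when that second intervention lowers lipid and stress markers together.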